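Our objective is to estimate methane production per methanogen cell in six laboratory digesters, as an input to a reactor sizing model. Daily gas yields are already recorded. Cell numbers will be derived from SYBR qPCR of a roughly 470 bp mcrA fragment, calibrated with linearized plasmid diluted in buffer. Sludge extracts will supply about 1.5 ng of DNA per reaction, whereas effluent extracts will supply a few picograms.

Cell counts form the denominator of the rate, so a fivefold overcount would make cells appear five times less active. Such errors are plausible here: long targets can amplify poorly in wells with scant total DNA, making plasmid standards lag behind sludge despite a satisfactory calibration line.

All reactions will therefore share a master mix containing pUC19, screened for primer sites, starting at 0.05 ng/µL final. This also covers the dilute effluent, which supplementing the standards alone would miss.

As supporting evidence is limited and mixes differ, we will first test 0, 0.025, 0.05 and 0.1 ng/µL on high and low standards, sludge and effluent. From raw traces, we will estimate each baseline, fit log10 corrected signal against four to six exponential cycles, and obtain percent efficiency as 100 × (10^slope − 1). The lowest dose giving agreement within the 70–110% range will be used.

Counts will enter the model only if they hold steady across a tenfold span of thresholds, with clean blanks, unchanged melts and a satisfactory separate inhibition test.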